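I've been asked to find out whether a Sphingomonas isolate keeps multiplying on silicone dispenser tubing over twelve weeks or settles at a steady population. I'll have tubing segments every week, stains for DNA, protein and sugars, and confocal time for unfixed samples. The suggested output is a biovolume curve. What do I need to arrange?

A flat curve wouldn't prove a steady population. Mixed biofilms on PVC in one chloraminated supply can show hollow-looking clusters and gain cells without matching biovolume. That might be dye access or slow matrix production. For my isolate on silicone, it's something to check.

I'll cut each segment in two, image one part, and sonicate and scrape the other. That suspension gives me intracellular ATP plus total and intact cells by flow cytometry, each per inner wall area. I'll call the population steady only if counts and ATP level off.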